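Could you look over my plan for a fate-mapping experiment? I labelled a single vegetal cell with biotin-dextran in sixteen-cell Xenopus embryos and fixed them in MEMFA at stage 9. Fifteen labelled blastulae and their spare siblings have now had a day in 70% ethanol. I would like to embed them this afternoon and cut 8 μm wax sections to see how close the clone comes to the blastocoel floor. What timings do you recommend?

Move the embedding to tomorrow so that the embryos can **clear overnight in pure xylene, for 12–16 hours**. First dehydrate for one hour in absolute ethanol and another in absolute isopropanol. After clearing, allow one hour in 65°C wax.

Finishing today would mean brief clearing, as textbooks advise to prevent brittleness. Your clone sits in dense yolk, though, and such embryos are reported to section better with the long soak. Biotin-dextran survives it. This advice rests on practical experience alone, so try the siblings first and look for intact vegetal centres.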